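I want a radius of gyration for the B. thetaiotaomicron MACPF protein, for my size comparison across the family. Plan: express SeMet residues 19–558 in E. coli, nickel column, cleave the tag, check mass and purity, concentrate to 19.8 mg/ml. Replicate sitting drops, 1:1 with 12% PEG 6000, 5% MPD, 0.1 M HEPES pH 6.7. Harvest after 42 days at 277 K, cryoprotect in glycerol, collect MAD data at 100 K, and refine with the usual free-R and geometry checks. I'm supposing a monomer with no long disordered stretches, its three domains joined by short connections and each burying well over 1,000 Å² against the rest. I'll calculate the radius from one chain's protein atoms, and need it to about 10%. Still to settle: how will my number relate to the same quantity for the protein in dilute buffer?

The crystal value should match the protein's radius of gyration in dilute buffer to within a few percent, comfortably inside the 10% needed.

Lattice contacts could matter if the domains were free to swing apart. Here they are joined by short connections, and each buries well over 1,000 Å² against the rest, whereas a typical crystal contact covers a few hundred. Packing may shift surface loops or tilt a domain by a few degrees, but is unlikely to rearrange such a body. For a radius of roughly 25–30 Å, a 10% change would require the equivalent of moving all the mass about 3 Å outward, or one domain considerably further. Small hinge motions should change the radius by only tenths of an ångström.

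With no long disordered stretches, the model will contain nearly all the mass, and one chain represents the solution monomer. Cooling to 100 K shrinks the radius by roughly 1% or less. The single-chain value can go straight into the family comparison, calculated the same way for each member.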